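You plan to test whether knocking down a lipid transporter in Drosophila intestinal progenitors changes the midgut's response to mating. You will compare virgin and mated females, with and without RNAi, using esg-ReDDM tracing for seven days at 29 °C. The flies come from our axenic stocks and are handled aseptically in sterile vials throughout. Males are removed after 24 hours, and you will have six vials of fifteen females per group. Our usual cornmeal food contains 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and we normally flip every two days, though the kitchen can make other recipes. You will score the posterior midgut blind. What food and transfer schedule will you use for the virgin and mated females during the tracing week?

Mated females will lay fertile eggs throughout the week, while virgins will lay fewer eggs that never hatch. Their vials will therefore age differently, and I need to decide whether that could masquerade as a gut response to mating.

In conventional flies, I would worry about larvae working the food and spreading microbes that stimulate progenitor division. These flies are axenic and handled aseptically, so that route is largely closed. At 29 °C, eggs hatch in a little under a day, leaving only young larvae by a two-day flip. They should neither exhaust nor seriously liquefy the food available to fifteen females. Daily transfers would buy little while doubling the handling and opportunities for contamination.

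The preservatives are the next question. Their effects on gut microbes are irrelevant here. Propionate can be metabolized, and Nipagin could have some direct effect, which gives me pause with a lipid transporter. However, these are ordinary concentrations, all four groups receive them, and nothing given links this transporter specifically to either compound. Removing them would introduce a diet change and sacrifice protection against stray contaminants.

I also see no reason to add yeast paste. Live yeast would end the axenic condition, and richer food could shift baseline turnover or conceal a lipid supply defect. Cornmeal food that supports these stocks should support egg production and the associated gut growth. Drying should be minor over two days in a humidified incubator, and the males leave too early to create lasting crowding.

I will use the usual sterile cornmeal food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and flip all groups together every two days. As precautions, I will give virgins the same anaesthesia and transfer when the males are removed, and plate a sample from each final vial to confirm sterility. I am fairly confident that this routine will give a fair comparison of the mating response.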